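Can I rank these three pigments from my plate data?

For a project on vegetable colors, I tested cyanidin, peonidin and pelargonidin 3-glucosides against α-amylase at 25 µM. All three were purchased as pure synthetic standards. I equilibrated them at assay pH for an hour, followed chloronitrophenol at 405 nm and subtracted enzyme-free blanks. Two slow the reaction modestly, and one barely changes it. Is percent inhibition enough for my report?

Rates at 405 nm reflect enzyme activity only if the sample leaves the product's signal unchanged. Black carrot preparations, including HPLC isolates, can inflate apparent release and hide inhibition despite blanking. Yours are commercial monoglucosides at low concentration, with no plant carryover, so absorbance is reasonable.

Calculate percent inhibition as 100 × (1 − sample rate/control rate) and rank them. Report the weakest as showing little or no detectable inhibition at 25 µM. Results vary across labs, so check that your order holds across replicates, and treat unresolved differences as ties.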